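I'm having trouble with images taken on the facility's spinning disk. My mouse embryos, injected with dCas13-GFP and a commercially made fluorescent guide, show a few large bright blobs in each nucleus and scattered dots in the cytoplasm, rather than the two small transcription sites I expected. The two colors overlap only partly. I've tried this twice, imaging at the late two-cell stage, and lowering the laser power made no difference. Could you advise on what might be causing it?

The blobs are most likely excess or unloaded dCas13-GFP collecting in the nucleolar precursor bodies, which are prominent at this stage. Check whether they match the round nuclear bodies in brightfield, then work through these causes.

1. There may be too much protein for the guide, especially if the blobs are mainly green. Try threefold and tenfold less, with about a 1.5- to 2-fold molar excess of guide. For purified protein, preassemble for 15 minutes before injecting.

2. The guide may be degraded or unbound, which would explain cytoplasmic dots containing only dye. Check it on a denaturing gel and use an HPLC-purified version with the dye and end protection on the free spacer end (5′ for PspCas13b, 3′ for RfxCas13d). Check your order sheet, since a dye on the direct repeat may stop the protein recognizing the guide. If yours is there, compare it with a spacer-labeled version.

3. The complex may be aggregating, particularly if the dots contain both colors. Spin the mix at full speed for 10 minutes and inject the supernatant.

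The quickest test is one session comparing protein alone, guide alone, a nontargeting complex and your diluted complex. Include uninjected embryos to reveal autofluorescent granules. Anything also seen in these controls is background.

If the background clears but no sites appear, confirm transcription at this stage by intronic smFISH. A single guide generally needs a repeated target, so a unique sequence will require a guide pool or MS2 tagging.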